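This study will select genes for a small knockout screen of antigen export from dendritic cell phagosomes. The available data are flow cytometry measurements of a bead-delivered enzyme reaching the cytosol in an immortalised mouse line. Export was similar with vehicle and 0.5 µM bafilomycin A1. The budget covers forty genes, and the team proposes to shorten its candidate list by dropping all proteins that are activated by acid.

Acid-activated candidates will remain eligible until export has been measured in neutralised phagosomes. Bafilomycin can leave mild acidity even at this dose, so the proposed filter could discard the responsible gene. Because findings differ between laboratories, we will test our own line.

We will track matched pHrodo-ovalbumin beads throughout the chase, including untreated cells. Samples will be read live and cold immediately after antibody staining on ice to exclude external beads. The fluorescence rise from baseline under drug, divided by the rise under vehicle, will estimate the remaining response. Only ionophore-calibrated readings will be reported as pH.

Export will then be compared under vehicle, bafilomycin and continuous ammonium chloride, at the lowest concentration that flattens the probe signal. We will verify reporter function and establish sensitivity in one-bead cells by diluting cargo at constant total protein.

Acid-activated candidates will be demoted only if export persists under both treatments with confirmed neutralisation. Inhibition by both will raise their priority. Inhibition by the base alone will keep them listed without proving their role, since it also swells compartments and changes trafficking.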